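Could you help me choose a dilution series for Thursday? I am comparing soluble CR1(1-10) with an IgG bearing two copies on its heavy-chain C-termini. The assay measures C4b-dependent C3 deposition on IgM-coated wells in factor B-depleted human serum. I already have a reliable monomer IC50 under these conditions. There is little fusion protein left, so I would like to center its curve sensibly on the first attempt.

Most people would center the series on half the monomer's molar IC50, and that is right here. Counting domains underestimates potency in alternative-pathway assays, where these fusions can be about 6-12 times as potent as the monomer, probably by bridging clustered C3b. Your serum lacks factor B, so alternative convertases cannot form, and you are measuring classical activity alone. Expect the ordinary twofold advantage. Run threefold dilutions around that midpoint, cover both plateaus, and include the monomer on the same plate, expressing both concentrations as moles of intact protein.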